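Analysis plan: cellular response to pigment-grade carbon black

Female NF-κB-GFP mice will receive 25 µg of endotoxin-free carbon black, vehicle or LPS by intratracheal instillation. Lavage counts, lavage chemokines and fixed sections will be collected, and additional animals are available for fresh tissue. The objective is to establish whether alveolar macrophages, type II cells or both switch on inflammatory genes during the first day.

The natural first analysis is to score GFP-positive cells by type. We will treat those scores as descriptive, because carbon can inflame a lung while leaving all its cells unstained, even when LPS sections are bright. No population will be excluded for lacking GFP.

The primary endpoint will be target gene induction in purified cells. Five independent preparations per treatment will be collected at 12 hours, subject to confirming the whole-lung peak, with additional macrophages at 3 and 6 hours. A pool counts once. Macrophages will be sorted free of neutrophils. Type II cells will come from dispase digests depleted of leukocytes and fibroblasts, verified by pro-surfactant protein C.

qPCR will cover Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2, normalised to the mean Actb and Hprt Ct. We will report abundance as 2^(−ΔCt) and induction over matching vehicle cells as 2^(−ΔΔCt).

Reproducible increases in several genes will define a responder. A population that stays flat throughout but responds to LPS will be reported as having no detectable response. Type I cells will remain untested.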